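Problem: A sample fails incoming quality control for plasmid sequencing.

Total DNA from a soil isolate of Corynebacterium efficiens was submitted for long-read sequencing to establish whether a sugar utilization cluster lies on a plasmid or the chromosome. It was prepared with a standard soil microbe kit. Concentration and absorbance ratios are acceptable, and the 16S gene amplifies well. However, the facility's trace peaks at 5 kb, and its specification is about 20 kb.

Likely cause: Most soil kits use beads, which can break DNA down to 2–8 kb. Simply omitting them may release nothing, because the corynebacterial envelope resists detergents.

Remedy: Pair the detergents with Zymolyase. These cells have no yeast β-1,3-glucan, but the commercial product carries protease alongside its glucanase. Do not assume that purified glucanase will do.

1. Collect 25 ml of saturated culture at 4,000 × g for 5 minutes.
2. Suspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% SDS, 2% Triton X-100, 2% Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T.
3. Hold at 50°C for 30 minutes to encourage proteolysis, then at 37°C for 3 hours.
4. Extract with phenol:chloroform:isoamyl alcohol by inversion, transfer with wide-bore tips, and precipitate with isopropanol.

Verification: Look for a viscous lysate and DNA near 20 kb. The recipe has only narrow support, in C. glutamicum, and the protease's role is unproven. Test your species beside an enzyme-free tube before resubmitting.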